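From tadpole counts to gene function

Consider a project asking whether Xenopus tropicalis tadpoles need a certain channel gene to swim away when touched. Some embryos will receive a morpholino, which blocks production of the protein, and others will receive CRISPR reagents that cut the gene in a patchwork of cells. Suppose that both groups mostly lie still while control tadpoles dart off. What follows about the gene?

The usual inference treats agreement as proof, overlooking that each count combines gene loss with reagent effects. In Drosophila, silencing pkm strongly or cutting it in body tissues leaves adults stuck in food, while inherited loss does not. Should tadpoles behave likewise, agreement would mislead.

Isolating gene loss therefore requires nulls, animals inheriting no working copy. Test two independent, sequence-confirmed lines under identical conditions. If they swim, inject each reagent into nulls and compare with uninjected siblings. With no functional target, added immobility must be an artifact. Claim a requirement only if untreated nulls fail.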